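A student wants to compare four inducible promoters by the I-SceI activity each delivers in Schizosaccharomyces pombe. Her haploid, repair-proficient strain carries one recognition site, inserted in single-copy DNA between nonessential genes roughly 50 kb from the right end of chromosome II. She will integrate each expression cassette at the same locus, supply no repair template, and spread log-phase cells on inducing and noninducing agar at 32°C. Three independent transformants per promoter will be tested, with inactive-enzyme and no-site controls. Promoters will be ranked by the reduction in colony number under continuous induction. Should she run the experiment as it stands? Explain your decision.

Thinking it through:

Colony loss measures cutting only if a cut usually kills. In a haploid without a donor, that seems reasonable at first: precise rejoining restores the site for another cut, and sister chromatids help little when both are cleaved. Mutagenic end joining should rescue only a small minority.

Could colonies disappear without cleavage at the site? Inducer effects, protein burden and off-target cutting could do that, but her inactive-enzyme and no-site controls cover them. A common integration locus and three transformants handle most construct variation.

The reverse worries me more, because cells might be cut efficiently and still form colonies. The last 50 kb of this chromosome arm is subtelomeric, and I expect it to contain no essential genes. Losing the distal fragment should therefore be tolerable, provided the end is stabilized. The site itself is in single-copy DNA, but related subtelomeric sequences lie nearby and on other chromosome ends, offering routes to repair by recombination even though she supplies no template. New telomere addition is another route, and resection has a stretch of dispensable DNA to cross before it reaches anything vital. Either outcome can remove the recognition site, so continuous induction would no longer harm the survivors.

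A strong promoter could then give almost as many colonies as a weak one, and her controls would look the same whether the enzyme failed or the cells healed. I cannot predict the surviving fraction, but I think the risk of a compressed or meaningless ranking is high.

She should not run it as it stands. I would move the site to a unique position well inside a chromosome arm, with essential genes distal to it and no flanking repeats. Before trusting colony counts there, she should check that they track loss of the intact site by qPCR during a short induction time course, which would also separate promoters that all kill maximally.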